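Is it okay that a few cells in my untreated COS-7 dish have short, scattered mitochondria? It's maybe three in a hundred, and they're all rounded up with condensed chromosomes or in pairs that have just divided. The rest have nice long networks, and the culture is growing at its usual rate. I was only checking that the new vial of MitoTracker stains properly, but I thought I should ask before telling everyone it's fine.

Yes, that's normal, because those cells are dividing. Mitochondria fragment during mitosis, which helps share them between the daughters, and then fuse back into networks as the cells flatten out. Three in a hundred is an ordinary proportion for a growing COS-7 culture.

The long networks in the remaining cells show that the dye is labeling mitochondria properly, so you can tell everyone the new vial is fine.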